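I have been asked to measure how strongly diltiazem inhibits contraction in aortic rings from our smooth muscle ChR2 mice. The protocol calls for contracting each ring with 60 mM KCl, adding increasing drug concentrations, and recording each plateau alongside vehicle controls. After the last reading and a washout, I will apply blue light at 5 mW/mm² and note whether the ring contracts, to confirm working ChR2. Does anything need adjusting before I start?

That intensity makes me pause. When bright light supplies the contraction against which a blocker is tested, the aorta can develop nearly full force despite L-type block, and I would need to stay below 0.1 mW/mm².

Here, though, KCl drives every contraction used for the diltiazem curve. The lamp comes on after those readings are finished, so neither its calcium route nor any pH shift can affect them. I only need to see that ChR2 works, and a strong response serves that purpose. I will run the protocol as written.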